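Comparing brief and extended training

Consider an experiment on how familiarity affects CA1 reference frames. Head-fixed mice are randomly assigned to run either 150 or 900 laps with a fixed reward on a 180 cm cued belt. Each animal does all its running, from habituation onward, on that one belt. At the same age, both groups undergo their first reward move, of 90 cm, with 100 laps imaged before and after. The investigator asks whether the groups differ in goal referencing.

Familiarity comparisons become ambiguous when the less familiar belt is also the animal's second environment. CA1 may then favor the goal even after equal training, so the second belt must be retested at a matched lap count. Evidence for this lasting bias is sparse and varies between laboratories, and anyone introducing a second belt should check for it locally.

Here, every mouse knows a single belt. Environment order cannot differ between groups, and the ordinary direct comparison is appropriate.

Select cells with reliable fields in both blocks and convert each peak change Δ to d = min(|Δ|, 180 − |Δ|). Choose a tolerance from the point where fixed-reward shifts reach chance. With a tolerance of 15 cm, shifts up to 15 cm are space-referenced, those of at least 75 cm are goal-referenced, and the remainder are intermediate. Random remapping supplies one sixth to each referenced class.

Compare the three fractions between groups with the mouse as the unit, and confirm with population vector correlations in belt and reward coordinates. A difference can be attributed to the amount of training.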